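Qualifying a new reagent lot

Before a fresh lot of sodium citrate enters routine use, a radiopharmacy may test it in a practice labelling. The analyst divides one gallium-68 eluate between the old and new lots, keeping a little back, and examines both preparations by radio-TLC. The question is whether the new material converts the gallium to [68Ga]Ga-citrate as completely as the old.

A comparison is informative only if the assay can detect poor labelling. Cellulose paper in aqueous acetate may fail this requirement, because free gallium can divide into a slow peak (Rf 0.2) and a fast peak that coincides with product (Rf 0.95). Both lots then appear purer, and any difference can shrink.

The preferred support is iTLC-SG, on which free gallium and product run near 0.1 and 0.9 respectively. The solvent contains 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.

Reports are not unanimous, so verify the separation locally. Develop the reserved eluate and a product sample on separate strips, and proceed only if the eluate forms one peak near the origin with no activity in the product zone. Then assay each lot, dividing scans near Rf 0.5 and correcting for background and decay:

Purity (%) = 100 × product counts / total strip counts.

Finally, measure colloid as the origin percentage on iTLC-SG developed in acid-citrate-dextrose solution A. This strip cannot measure free gallium, which accompanies the product to the front.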